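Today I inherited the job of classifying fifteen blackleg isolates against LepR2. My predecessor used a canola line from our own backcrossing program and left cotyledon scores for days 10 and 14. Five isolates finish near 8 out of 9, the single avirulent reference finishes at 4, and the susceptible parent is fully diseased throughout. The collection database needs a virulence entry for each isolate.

A lesion score reflects the whole host genotype as well as the named gene. If our line expresses LepR2 poorly, an avirulent isolate could gain several points and land at 8. The reference tempts me to trust the line, but some isolates stay low even on weak hosts. For the same reason, I cannot subtract a fixed correction. Nor can I just use day 10, when misleading scores may already be high.

So those five go in as undetermined. I need authenticated, homozygous LepR2 seed in a strong background such as Topas, with cutoffs established from several avirulent references and a virulent one. I will rerun the five there and on the parent, inspecting about 32 lesions across eight seedlings on both dates. Provided the parent passes about 8 by day 14, I will enter clear resistance as avirulence and near-parental disease as virulence.

Evidence on the size of this effect is sparse, so I will sow our old line alongside and see how it compares.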